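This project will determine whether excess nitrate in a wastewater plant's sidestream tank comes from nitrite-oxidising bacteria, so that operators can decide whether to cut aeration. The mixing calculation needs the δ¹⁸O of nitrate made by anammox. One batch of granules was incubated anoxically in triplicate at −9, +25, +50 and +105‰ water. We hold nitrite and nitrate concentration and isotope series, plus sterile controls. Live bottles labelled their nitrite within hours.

The anammox endmember will be calculated as ⅔δnitrite + ⅓δwater − E, where E combines fractionation during oxidation and water incorporation. Any bias in E shifts the endmember equally.

We will first obtain twelve independent fits. With nitrite labelling this fast, imperfectly modelled exchange can make fitted effects, even a tightly constrained E, vary with the water. A global fit would conceal that artefact.

Each mass balance will include the exchange term k(δwater + εeq − δnitrite), holding εeq at its abiotic value and adding a fitted biological rate to the sterile k. Priors will allow both signs and be compared with posteriors.

All parameters will be graphed against water δ¹⁸O, and bottles combined only in the absence of trends. Trends will trigger refits over a grid of shared k values.

If drift survives, we will apportion nitrate using the −9‰ estimates and repeat across the whole range, reassessing exchange for the tank's biomass. Such drift is little studied, and unlabelled bottles could be biased too. We will recommend cutting aeration only if the conclusion holds throughout.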